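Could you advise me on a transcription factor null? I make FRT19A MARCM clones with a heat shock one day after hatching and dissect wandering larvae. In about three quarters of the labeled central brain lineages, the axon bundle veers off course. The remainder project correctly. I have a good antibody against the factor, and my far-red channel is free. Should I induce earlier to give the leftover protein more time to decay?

Your GFP comes on wherever GAL80 is no longer made. That includes recombinant lineages, but also lineages whose neuroblast kept tub-GAL80 and stably silenced it. Those remain heterozygous, so earlier induction would not make their axons stray.

Before changing the timing, put your antibody in far-red and have a colleague score cell bodies without viewing the tracts. Measure misrouting in clones lacking the factor, and record how many retain it. Retained staining could mean either heterozygosity or leftover protein. To settle that, add a ubiquitous, GAL4-independent marker distal to FRT19A on the GAL80 chromosome. A false clone keeps the marker, whereas a mutant with leftover protein loses it.

Also leave some vials from the same cross unshocked, and count neuroblast clones in larvae of the same genotype and age, zeros included. Their average per lobe divided by the shocked average estimates your false fraction. A value near a quarter is plausible and could explain all the correct projections. Pursue perdurance if marker-negative clones still contain the factor and project correctly.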